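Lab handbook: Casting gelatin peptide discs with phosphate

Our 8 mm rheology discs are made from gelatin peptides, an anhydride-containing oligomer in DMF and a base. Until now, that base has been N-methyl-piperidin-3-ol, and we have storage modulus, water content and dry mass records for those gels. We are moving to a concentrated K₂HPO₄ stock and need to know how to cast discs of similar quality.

Premix the peptide and phosphate until clear, and always add the oligomer last.

1. Add 80 µL of 0.87 M K₂HPO₄ to 320 µL of 37.5% (w/v) peptide. Expect a white precipitate, probably from local salting out. Keep the full dose, because the base keeps the amines reactive.
2. Mix thoroughly for at least 30 s, and continue until no cloudiness remains. This step matters most. If all three stocks go in together, cross-linking starts before the precipitate redissolves, leaving weak, uneven discs. Adding phosphate last risks the same fault.
3. Add 400 µL of 7% oligomer in DMF and start the timer, since the reaction begins now.
4. Vortex for 5 s and fill the moulds promptly, while the mixture still flows.
5. Set the curing time with a spare disc, because gelation takes roughly three times longer than with the organic base.
6. Compare swollen storage modulus, water content and salt-corrected dry mass after washing with organic-base controls, since evidence for this procedure is limited. If discs are soft, first ask whether the premix had cleared.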